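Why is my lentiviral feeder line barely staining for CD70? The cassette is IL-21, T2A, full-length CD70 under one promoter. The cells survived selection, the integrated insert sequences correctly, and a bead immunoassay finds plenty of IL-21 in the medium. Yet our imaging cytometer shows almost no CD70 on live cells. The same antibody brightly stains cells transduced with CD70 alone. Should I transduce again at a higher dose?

Swap the two genes before raising the dose. CD70 is a type II membrane protein, and placing one after a secreted protein and 2A can leave the surface nearly bare while the cytokine comes out normally. An integrated cassette is still translated as one reading frame, so extra copies would carry the same defect.

Start with a Kozak sequence and full-length CD70, with its own anchor, no added leader and no stop codon. Follow with T2A, then IL-21 with its signal peptide and a stop. CD70 will carry about twenty extra residues outside the cell. They could reduce potency, but a native terminus is useless if it never gets there.

Compare old and new cassettes at similar transduction levels, with the single-gene vectors as controls. Image unpermeabilized cells, repeat the bead assay, and keep only a design that delivers both products. Then try a lymphocyte co-culture, and blot for uncleaved protein if activity is poor.

This advice extrapolates from 4-1BBL with IL-12, and the mechanism is unknown, so that comparison is your real test.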